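A cell biologist might reasonably assume that a sorting recipe for spinal cord will work in the brain. But the two-marker rule that collects glial progenitors, the forerunners of support cells, from the cord collects mainly neurons from part of the embryonic rat forebrain. The sorter reports high purity because both types satisfy the rule.

Fly researchers face something similar. A genetic switch advertised as brain-specific can raise sleep and later lower it, as though the brain were balancing its books. The second phase probably comes from nerve cord cells that carry the same switch. In each case, a label covers more kinds of cell than its users suppose.

Now consider a stomach experiment.

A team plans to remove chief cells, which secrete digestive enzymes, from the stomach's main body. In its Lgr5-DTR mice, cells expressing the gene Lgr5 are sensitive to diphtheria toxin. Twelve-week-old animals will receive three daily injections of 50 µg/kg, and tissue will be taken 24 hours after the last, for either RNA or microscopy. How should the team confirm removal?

Measuring Lgr5 is tempting, but assumes that it means the same thing before and after injury. The gene responds to signals from surrounding tissue, and these rise when chief cells die, probably turning it up in surviving gland cells. Like the forebrain neurons and the fly's cord cells, those survivors would pass for the target, making an effective treatment look useless. Unlike them, they may show up only after treatment, so that is when identity must be tested.

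Lgr5 RNA can in fact look undiminished when almost every chief cell has gone, and staining sections for that RNA also lights up survivors. Laboratories have had mixed results, so the team should check for itself. Its main assay should be antibody staining for gastric intrinsic factor, a mouse chief cell protein. It should count positive cells in glands cut lengthwise, compare matched regions from mock-injected mice, and look for near-complete loss at the gland bases, confirmed by ordinary histology.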